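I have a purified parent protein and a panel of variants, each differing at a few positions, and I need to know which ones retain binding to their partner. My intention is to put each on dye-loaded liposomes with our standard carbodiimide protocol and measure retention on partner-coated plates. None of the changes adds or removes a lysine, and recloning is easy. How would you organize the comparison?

Reclone first, so that every protein hangs from the same point. Carbodiimide coupling with EDC/sulfo-NHS can make a working variant appear inactive even when the lysines are conserved. The likely cause is that other substitutions change loading or orientation, though support for this comes from only one protein family.

1. Fuse an Avi-tag to the parent and each variant at the same terminus, clear of the binding surface.
2. Treat 100 µM protein with BirA, 150 µM biotin, and 10 mM each of ATP and magnesium acetate at 30 °C for two hours.
3. Remove all free biotin and check for near-complete labeling by neutravidin shift on SDS-PAGE.
4. Divide one purified lot of neutravidin liposomes among the proteins.
5. Begin titrations near 1–4 nM protein with 1 µM total lipid. Choose a common molar loading that does not overshoot the peak.
6. Include wells containing only blocker for every variant.

Read the results as relative avidity. If you also try direct coupling, verify any apparent loss by SPR or BLI on free protein before believing it.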